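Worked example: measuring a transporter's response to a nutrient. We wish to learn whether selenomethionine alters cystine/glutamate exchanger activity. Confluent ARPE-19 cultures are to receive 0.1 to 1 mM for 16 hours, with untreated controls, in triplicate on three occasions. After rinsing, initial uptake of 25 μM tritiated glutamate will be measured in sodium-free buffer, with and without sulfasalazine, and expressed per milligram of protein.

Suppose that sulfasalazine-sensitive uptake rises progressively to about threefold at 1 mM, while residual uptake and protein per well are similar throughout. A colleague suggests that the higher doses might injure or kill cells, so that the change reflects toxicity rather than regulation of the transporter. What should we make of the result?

The result shows that selenomethionine increases cystine/glutamate exchanger activity in these cells, in a concentration-dependent way, to about threefold at 1 mM. Toxicity is a reasonable thought with a selenium compound at this dose, but it does not explain the pattern.

Consider first what cell death would do. Dead cells detach and are rinsed away, so substantial killing would lower the protein per well. To triple the normalized rate merely by shrinking the denominator, roughly two thirds of the protein would have to disappear while total uptake stayed the same. Protein is similar at every dose, so the treated wells really are taking up more glutamate.

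Next consider injured cells that remain attached. Accumulating labelled glutamate through the exchanger requires an intact membrane and an internal pool of amino acid to exchange against it. Leaky cells lose that pool and retain label poorly during washing, which would tend to lower the signal. Any extra nonspecific entry or binding would also appear in the presence of sulfasalazine, yet this residual uptake is unchanged. The whole increase lies in the inhibitor-sensitive, sodium-independent component, which is the one attributable to the exchanger.

Finally, the response builds progressively across the dose range, with triplicate wells on three occasions, so it does not rest on one extreme concentration or one batch of cells. Selenomethionine might act through a mild oxidative signal, since the exchanger is induced as part of the antioxidant response. That would be a mechanism of regulation in living cells, and would leave the conclusion intact.

We can report that a 16-hour exposure to selenomethionine upregulates exchanger activity in ARPE-19 cells, with no sign of cell loss or increased nonspecific uptake.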